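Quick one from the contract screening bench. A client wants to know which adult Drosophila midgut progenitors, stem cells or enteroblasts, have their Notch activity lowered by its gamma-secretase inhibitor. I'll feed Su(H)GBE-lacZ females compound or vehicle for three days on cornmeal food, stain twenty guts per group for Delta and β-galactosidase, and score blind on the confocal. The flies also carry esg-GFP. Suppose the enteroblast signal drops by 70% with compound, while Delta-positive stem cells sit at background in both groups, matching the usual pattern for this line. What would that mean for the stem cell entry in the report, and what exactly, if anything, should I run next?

The two groups share food, age, staining and blind scoring, so the enteroblast comparison is credible. Poor intake cannot easily explain away a 70% fall, and persistent β-galactosidase would tend to understate it. Notch inhibition can also reduce enteroblast formation, so some of that fall may reflect altered cell composition, but this still supports pathway inhibition.

The stem cell groups share something less helpful, which is a reporter already at background under vehicle. Complete inhibition of a low level of Notch activity would look exactly like no effect. Matching the usual pattern shows that the line behaves normally, while the enteroblast response validates detection only where signalling is strong. Stem cells express the receptor, so weak activity there cannot be dismissed.

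More guts or greater confocal gain would not supply the missing range. Endogenous E(spl) transcripts offer a better chance, since they can be counted in individual cells and turn over quickly. Measuring them in place also avoids sorting, where a few contaminating enteroblasts could supply the entire apparent stem cell response. Low transcript counts need not be Notch-dependent, however, so a genetic reference must establish the floor.

Report enteroblast signal as reduced 70% and stem cells as "not determinable: vehicle signal below detection." I am confident of that reading. Next, repeat the feeding with single-molecule FISH for E(spl) transcripts in Delta-positive, esg-GFP-positive cells, including adult progenitor Notch knockdown as the floor. Score the stem cell response only if vehicle counts exceed that floor, which they may not.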